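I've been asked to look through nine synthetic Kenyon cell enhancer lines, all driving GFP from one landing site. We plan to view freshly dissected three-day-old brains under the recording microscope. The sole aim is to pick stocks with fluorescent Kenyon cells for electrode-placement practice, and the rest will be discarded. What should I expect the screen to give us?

Some lines may be dark, and I'll have only the reporter to look at. An absent signal can mean that its source is absent, so a line whose Kenyon cells were lost or altered could pass for one with a dead enhancer. That would mislead anyone counting inactive designs, who would need an independent marker such as Dachshund.

But it misleads only if the two explanations lead to different answers. Here, a stock with silent cells and a stock with missing cells both give us nothing green to aim at, and both get discarded.

I expect a sound shortlist, though I can't predict its length. I'll check several brains per line at the usual settings, keep the stocks with clear fluorescence in the Kenyon cell clusters, and mark the others "unsuitable for practice". No co-stain is needed.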